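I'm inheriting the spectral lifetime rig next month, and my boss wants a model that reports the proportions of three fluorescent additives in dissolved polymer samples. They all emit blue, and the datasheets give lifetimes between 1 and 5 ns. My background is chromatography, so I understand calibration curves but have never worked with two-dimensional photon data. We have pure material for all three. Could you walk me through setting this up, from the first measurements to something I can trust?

I'd start with linear unmixing, which treats each wavelength-by-time map as a weighted sum of three reference maps, much like resolving overlapping peaks.

First measure solvent, additive-free polymer and the instrument response, using a scattering suspension. Then record each additive in polymer solution at five concentrations, collecting about a million photons each. Keep absorbance below 0.1 and, for photon counting, detection below 1% of the laser rate. Hold temperature and settings constant.

Fit the references plus the polymer blank by non-negative, Poisson-weighted least squares. Convert the weights to concentrations with your calibration curves, since brightness differs, then calculate proportions.

Validate on 15 to 20 independently prepared real mixtures over several days, checking residuals and running a daily control. With similar spectra, slight spectral mismatches can be misread as composition. If recovery is biased and lifetimes differ, try training a network on summed references, dropping dim wavelengths and scaling each remaining decay to equal height after summing. Process samples identically and revalidate. If matrix effects spoil recovery, try partial least squares trained on mixtures. If two additives look nearly identical in both spectrum and lifetime, change excitation wavelength or use HPLC.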